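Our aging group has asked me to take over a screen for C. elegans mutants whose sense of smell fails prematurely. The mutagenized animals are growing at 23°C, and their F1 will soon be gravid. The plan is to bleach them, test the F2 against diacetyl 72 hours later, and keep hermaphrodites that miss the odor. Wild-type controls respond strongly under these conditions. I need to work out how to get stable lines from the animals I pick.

My first question is whether the picked worms can still reproduce alone. Recovery gets difficult when selection falls around Day 4 of adulthood, after self-sperm have largely run out. For that, I would give a one-day FUdR pulse at the onset of adulthood and later supply young males.

Here the assay comes 72 hours after egg preparation, which at 23°C is Day 1. These animals have most of their self-progeny ahead of them, so they need neither the drug nor males. Selfing also keeps a recessive mutation homozygous, which lets me retest the very next generation. I will run an ordinary F2 screen.

1. I will bleach the gravid F1 and raise the eggs on seeded, drug-free NGM, keeping independent batches apart.
2. At 72 hours, I will wash off the food and run the chemotaxis assay beside wild type. I will leave out azide because I want healthy worms back.
3. I will pick animals that move normally but fail to approach the odor, place each on its own seeded plate, and let it self.
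4. I will retest synchronized progeny at the same age. Many first picks will have missed the spot by chance, so only lines that fail repeatedly will stay.
5. I will test those lines as larvae too, beside wild type of the same stage. A mutant that never smelled diacetyl tells me little about early decline.
6. I will freeze the confirmed lines and backcross them to remove unrelated mutations, treating lines from one batch as possible siblings.

Some picks will be sterile from the mutagenesis itself, so I will take more than I expect to need. For now, I only have to pour assay plates and plenty of small seeded ones.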